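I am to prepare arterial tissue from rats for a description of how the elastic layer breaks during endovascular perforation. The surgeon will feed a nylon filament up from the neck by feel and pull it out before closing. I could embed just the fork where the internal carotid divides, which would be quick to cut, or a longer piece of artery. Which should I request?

Nobody will see the exit, and resistance won't tell me where it is. In mice, filaments can pierce the intracranial internal carotid before the fork, so a block holding only the fork can miss the tear. For rats that is a risk, not an established finding, but extra tissue costs little. Keeping the longer piece is a sensible first attempt, though it may not preserve every tear. I'll request the whole intracranial artery from the carotid canal onward, with the beginnings of the middle and anterior cerebral arteries, and section from the proximal end.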